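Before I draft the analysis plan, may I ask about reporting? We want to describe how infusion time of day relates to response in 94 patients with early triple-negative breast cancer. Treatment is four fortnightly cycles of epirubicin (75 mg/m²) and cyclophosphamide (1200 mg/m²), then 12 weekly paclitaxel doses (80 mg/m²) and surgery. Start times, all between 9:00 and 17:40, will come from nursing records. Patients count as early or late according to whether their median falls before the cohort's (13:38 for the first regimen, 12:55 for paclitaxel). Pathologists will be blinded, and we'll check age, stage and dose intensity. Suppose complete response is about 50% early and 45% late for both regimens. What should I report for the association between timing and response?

What I notice first is that a median split leaves about 47 patients per group, so 50% versus 45% is a difference of only two or three responders. The standard error on that difference is roughly 10 percentage points, giving a 95% interval from about 15 points worse to 25 points better with early treatment. The odds ratio is about 1.2, with a rough interval of 0.5 to 2.7, and p is around 0.6. That fits no effect, but it also fits effects large enough to change practice.

Then I'd think about what early and late mean here. Both cut-offs fall near lunchtime, and patients just either side were treated at almost the same hour. The groups probably differ by only a few hours, and you have no information about evening or night dosing. Agreement between the regimens isn't independent confirmation, either, since the patients and surgical outcomes are the same.

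For each regimen, I'd report the response counts, the risk difference and odds ratio with intervals, and the distribution of infusion times in each group. Add an estimate adjusted for age and stage, tabulate dose intensity, and prespecify time as a continuous variable in a secondary analysis.

My wording would be: "We detected no association between earlier and later daytime infusion and pathological complete response (about 50% versus 45%), although the confidence interval does not exclude a clinically important difference."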